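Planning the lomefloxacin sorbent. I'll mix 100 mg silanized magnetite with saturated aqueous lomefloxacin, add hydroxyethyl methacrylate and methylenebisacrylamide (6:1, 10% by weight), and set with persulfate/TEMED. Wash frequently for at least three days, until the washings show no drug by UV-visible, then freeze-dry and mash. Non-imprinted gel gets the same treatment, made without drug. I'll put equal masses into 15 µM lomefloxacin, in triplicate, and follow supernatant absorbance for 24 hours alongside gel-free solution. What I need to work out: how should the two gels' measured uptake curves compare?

The imprinted gel should remove more lomefloxacin. Both gels will bind some nonspecifically, but polymerizing around the drug should leave additional complementary sites. Both uptake curves should rise fastest early, then flatten as sites fill and diffusion slows.

Could leftover template distort that comparison? Only the imprinted gel contains any, and release would raise supernatant absorbance and understate its uptake. It would need to release an appreciable fraction of 15 µM within a day. Lomefloxacin absorbs strongly, so washings that read blank should contain roughly a few tenths of a micromolar or less. Mashing could expose a little more, but a small molecule has already had at least three days to diffuse out of a water-swollen gel. Release large enough to erase the difference is unlikely. The gel-free solution accounts for losses to light or vessel walls.

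I therefore expect absorbance to fall faster and further with the imprinted gel, giving a higher uptake plateau. The gap between the curves estimates the benefit of imprinting.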